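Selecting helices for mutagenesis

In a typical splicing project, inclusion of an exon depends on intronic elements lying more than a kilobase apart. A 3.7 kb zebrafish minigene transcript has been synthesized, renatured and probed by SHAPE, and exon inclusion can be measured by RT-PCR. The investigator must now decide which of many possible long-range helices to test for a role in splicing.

Draw candidates from two whole-transcript predictions, one SHAPE-restrained and one purely thermodynamic, both with unrestricted pairing distance. Test the likeliest helices common to both and the likeliest exclusive to each. Neither high reactivity nor a competing hairpin should disqualify a purely thermodynamic candidate, because a helix formed during spliceosome assembly may be missing from most renatured molecules. Restraints can suppress such a helix so strongly that suboptimal sampling and modest retuning fail to reveal it. How often the second prediction pays off is unknown, so verify candidates by disrupting and then restoring complementarity.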